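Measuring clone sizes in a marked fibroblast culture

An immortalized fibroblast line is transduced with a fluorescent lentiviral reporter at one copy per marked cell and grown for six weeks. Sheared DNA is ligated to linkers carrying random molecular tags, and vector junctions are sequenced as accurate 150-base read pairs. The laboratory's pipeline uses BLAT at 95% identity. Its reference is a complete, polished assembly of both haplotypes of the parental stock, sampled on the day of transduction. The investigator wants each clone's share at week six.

The existing pipeline suits this experiment. An identity cutoff becomes dangerous when the DNA beside an integration differs from the reference. All reads from that site share the flank, so they can fail together, removing a real clone and inflating the rest. Here the reference was assembled from the very cells that were transduced and includes both haplotypes. Correctly trimmed reads should differ from it only by scattered errors, far below the 5% allowance. The analysis therefore proceeds as usual.

1. Record each pair's molecular tag before trimming, and discard pairs whose fixed linker bases are wrong.
2. Confirm that the read contains the vector end, then trim vector and linker. Leftover bases would otherwise count against the alignment.
3. Run BLAT at 95% identity, keeping pairs whose mates face each other at a plausible distance. Treat matches to the corresponding position on the two haplotypes as one locus.
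4. Require an exact match at the first three genomic bases and at least 60 aligned bases, so that the junction is placed securely.
5. Report reads that fit several unrelated loci equally well in a separate table. Clustering them into the main results can create large false sites.
6. Merge positions within about seven bases, and check that a slightly wider window barely changes the number of sites.
7. Count the distinct tags at each site and divide by the sum over all sites. A site with 3,000 of 20,000 tags, for example, has a share of 15%. Because each marked cell carries one copy, this is also that clone's share of the marked cells.

Read and fragment fractions can be listed alongside, with the tag fraction as the reported value. There is no reason to lower the identity threshold, which would add running time and poorer matches without any divergent flank to recover.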